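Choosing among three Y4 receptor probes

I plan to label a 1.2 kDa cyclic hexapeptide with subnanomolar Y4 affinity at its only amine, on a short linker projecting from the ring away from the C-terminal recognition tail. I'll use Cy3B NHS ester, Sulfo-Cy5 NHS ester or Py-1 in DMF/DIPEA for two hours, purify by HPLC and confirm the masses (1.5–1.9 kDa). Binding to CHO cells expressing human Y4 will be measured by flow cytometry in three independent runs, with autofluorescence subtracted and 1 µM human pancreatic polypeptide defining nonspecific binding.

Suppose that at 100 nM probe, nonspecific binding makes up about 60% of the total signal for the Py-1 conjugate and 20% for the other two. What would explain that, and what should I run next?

I'll start with what each label does to the peptide. Py-1 converts the amine into a permanently positive, lipophilic pyridinium with no sulfonates. Cy3B is zwitterionic and Sulfo-Cy5 is anionic, and both remove the amine's charge by acylation. The Py-1 conjugate should therefore associate more with cell membranes, where its environment-sensitive fluorescence will also be bright.

Could the dye instead be obstructing receptor binding, shrinking the specific signal? The ratio of nonspecific to specific signal is 1.5 for Py-1 and 0.25 for the others, a sixfold difference. For lost occupancy alone to explain that at 100 nM, the Kd would need to be roughly 500 nM, at least 500-fold worse than the parent's. That seems unlikely when the linker points away from the recognition tail and the two larger dyes give mostly displaceable binding. Even a tenfold loss would leave the receptors over 90% occupied.

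My reading is that the Py-1 conjugate is simply stickier, and 100 nM exaggerates this because receptor binding has saturated while background keeps rising. I'd next run saturation curves for all three, from about 0.01 to 30 nM, with matched pancreatic polypeptide tubes, enough time to equilibrate and few enough cells to avoid depletion. If its Kd is near 1 nM and background is linear, Py-1 would show only roughly 10% nonspecific signal at 5 nM, so it may still be usable. I'd nevertheless favour Cy3B or Sulfo-Cy5, choosing by measured Kd and signal over autofluorescence on my cytometer.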